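A fixed factor customarily shrinks the terms describing hydroxyl charge shape in the AMOEBA simulation model. I read that it was tuned on small alcohols. In glucose it weakens hydrogen bonding throughout, leaving hydration less favourable than the usual, admittedly uncertain, reference.

Brightness norms for neuronal calcium indicators travel badly too. A faster indicator can make healthy mice look impaired, since peaks fall between frames and probably build up less. Both numbers seem general, but describe only their original subjects.

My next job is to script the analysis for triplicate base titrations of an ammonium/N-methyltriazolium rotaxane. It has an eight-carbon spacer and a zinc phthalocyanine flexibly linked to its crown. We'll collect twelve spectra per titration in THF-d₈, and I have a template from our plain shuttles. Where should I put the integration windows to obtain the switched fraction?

That template is my alcohol factor, or my old brightness norm. It seeks the product's N–CH₃ upfield, as though no large aromatic group were nearby. If the peak goes elsewhere, all three replicates could agree on zero conversion.

With a flexibly tethered porphyrin, deprotonation sends that methyl about 0.6 ppm downfield, probably by opening a fold that shielded it. For phthalocyanine I can only suspect the same. I'll record both end states first, confirming ring movement by the triazolium C–H (roughly +1.5 ppm) and the methylenes beside the ammonium (roughly −1.2). Then I'll locate each methyl by HMBC, compare with a pendant-free analogue, and centre the windows on the measured positions.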